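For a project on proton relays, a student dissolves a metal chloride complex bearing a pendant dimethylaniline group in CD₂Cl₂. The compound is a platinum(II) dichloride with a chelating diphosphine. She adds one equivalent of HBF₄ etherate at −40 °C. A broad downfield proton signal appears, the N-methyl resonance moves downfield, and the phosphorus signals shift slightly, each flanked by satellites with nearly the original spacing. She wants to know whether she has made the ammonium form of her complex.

**Question 1. When can an acid with a weakly coordinating anion dismantle a complex like this?**

The danger arises with a labile metal that can leave as an insoluble salt. A phosphine–silver chloride complex can shed AgCl on treatment with triflic acid, with the proton ending up on phosphorus. Cold HCl can prevent this, probably by forming a soluble dichloroargentate.

**Question 2. Does that give her a reason to change acids?**

It does not. Her compound contains platinum(II), held tightly by a chelate, and there is no silver to precipitate. The satellites come from coupling to ¹⁹⁵Pt and show directly that the metal–phosphorus bonds have survived. Supplying extra chloride would solve no problem here, so HBF₄ remains a sensible reagent.

**Question 3. How should she finish the assignment?**

She should accept the ordinary interpretation of an intact ammonium complex. She can check that the new signal integrates to roughly one proton against six N-methyl protons, then confirm its attachment to nitrogen by ¹H–¹⁵N HSQC, cooling further if exchange weakens the correlation.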